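Anyone culturing cells would assume that vehicle wells show the resting state. I've been reading that this can fail for glioblastoma cells grown with human platelet lysate. Some unknown ingredient turns on interferon signalling, so a compound tested on top probably appears less active than it is.

My other reading concerns dectin-2, a receptor for sugars. Reporter cells with extra copies of its adaptor signal before any ligand is added, probably in response to glycans on cells or in serum. What links the two, I think, is a stimulus that arrives without anyone pipetting it.

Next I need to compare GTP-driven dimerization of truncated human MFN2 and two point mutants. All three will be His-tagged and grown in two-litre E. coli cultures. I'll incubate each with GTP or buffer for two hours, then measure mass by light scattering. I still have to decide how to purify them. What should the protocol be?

My comparison also rests on a blank whose history includes the stimulus. If that exposure persists, much of the response is over before the experiment begins, and the measured change comes out too small.

The bacteria's nucleotide pool is my platelet lysate, and the buffer-only tube is my vehicle well. With wild type barely changing, I could miss a mutant's failure to respond. The cell biologist can move to another supplement, but I can't grow bacteria without GTP, so I must remove it afterwards.

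Standard buffers, with 400 mM salt and 5 mM MgCl₂, are known to leave MFN2 occupied by host nucleotide and mostly paired up. For all three proteins I'll therefore drop magnesium, lyse and run Ni-NTA in 1 M NaCl, and dialyze overnight against 800 mM. They will first get 150 mM KCl and 5 mM MgCl₂ on the gel-filtration column. I'll check each for a mass around 50 kDa, and for residual nucleotide by HPLC after denaturation, before comparing their responses.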